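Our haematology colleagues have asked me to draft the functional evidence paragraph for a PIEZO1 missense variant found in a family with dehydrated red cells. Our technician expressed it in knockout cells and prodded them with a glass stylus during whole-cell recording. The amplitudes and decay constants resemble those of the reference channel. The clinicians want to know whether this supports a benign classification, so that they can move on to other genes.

I cannot offer this as benign evidence yet. Slowed inactivation is a major disease mechanism here, and prodding can conceal it. The cell relaxes under the motionless stylus, probably letting channels deactivate whether or not they can inactivate.

The variant therefore needs cell-attached pressure clamp beside the reference channel, at −60 mV in high potassium. I will step suction for 500 ms in 5 mmHg increments up to −80 mmHg, giving +5 mmHg for a second first and leaving ten seconds for recovery. My readout is peak over end current, averaged across three pressures near saturation. A value around 2 against a reference around 5 would point to a defect.

Patches adapt as well, so I also want the fraction of a −60 mmHg response that survives 500 ms of conditioning at −20 mmHg. I will write "normal inactivation under stretch" only if both readouts agree with the reference.

Not every laboratory sees the same gap between assays. Running a recognised slow-inactivating disease variant through both will show how large ours is.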